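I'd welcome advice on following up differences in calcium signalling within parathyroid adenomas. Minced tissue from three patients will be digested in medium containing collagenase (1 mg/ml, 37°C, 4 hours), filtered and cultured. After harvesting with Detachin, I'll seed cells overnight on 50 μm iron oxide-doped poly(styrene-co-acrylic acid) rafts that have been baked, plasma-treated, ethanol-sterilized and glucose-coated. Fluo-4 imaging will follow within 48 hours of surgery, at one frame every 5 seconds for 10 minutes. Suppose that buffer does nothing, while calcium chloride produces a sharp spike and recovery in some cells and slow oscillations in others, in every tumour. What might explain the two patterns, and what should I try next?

The two patterns most likely reflect cells that differ in calcium-sensing receptor signalling. Next, run a calcium dose series on the same cells, roughly 0.5 to 3 mM.

The receptor releases stored calcium through IP3. Moderate activation tends to give oscillations, while stronger activation often gives a spike followed by decline, so differences in receptor abundance, feedback or chief versus oxyphil identity could produce both. Silent buffer controls argue against an addition artefact, and five-second frames are adequate for slow oscillations.

If oscillating cells switch to spikes at higher calcium, they probably just differ in sensitivity. Confirm receptor dependence with NPS-2143, then stain the imaged cells for the receptor, PTH and mitochondria.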